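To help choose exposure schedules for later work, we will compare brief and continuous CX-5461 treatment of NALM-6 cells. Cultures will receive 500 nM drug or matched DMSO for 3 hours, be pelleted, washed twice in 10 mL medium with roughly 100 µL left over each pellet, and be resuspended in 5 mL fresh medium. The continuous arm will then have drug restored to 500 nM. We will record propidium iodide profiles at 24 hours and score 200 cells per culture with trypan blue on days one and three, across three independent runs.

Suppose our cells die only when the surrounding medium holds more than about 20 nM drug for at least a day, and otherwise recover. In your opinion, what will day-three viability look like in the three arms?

Washing removes dissolved drug by serial dilution. Leaving 100 µL and adding 10 mL dilutes it about a hundredfold, so two washes take 500 nM to roughly 0.05 nM. Resuspension in 5 mL gives another fiftyfold dilution, leaving about 0.001 nM. Even with several times more liquid over each pellet, carryover would be far below 20 nM.

Drug held inside the cells could also leak back out. However, reaching 20 nM in 5 mL takes 100 pmol. A few million cells occupy roughly a microlitre or two, so they would need to concentrate the drug a hundredfold or more, keep that load through both washes, and then release nearly all of it. Some release is likely, but that much is improbable.

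On your assumption, then, the pulsed cells spend only three hours above the threshold and will recover. Their day-three viability should be close to that of the DMSO arm, probably around 90–95% or better if the starting cultures are healthy. The continuous arm stays at a nominal 25 times the threshold for three days and should show substantially lower viability, although the assumption does not fix how low.

Scoring 200 cells gives a sampling error of roughly two percentage points near 90% viability, so three runs should readily resolve a large loss. Expect the pulse and vehicle arms to look alike, with the continuous arm clearly below both.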